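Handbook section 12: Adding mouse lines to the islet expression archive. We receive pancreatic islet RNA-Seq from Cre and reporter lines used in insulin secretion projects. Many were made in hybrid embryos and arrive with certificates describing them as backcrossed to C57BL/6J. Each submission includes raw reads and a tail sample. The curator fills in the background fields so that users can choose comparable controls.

1. Establish each animal's Nnt genotype, whatever its certificate says. C57BL/6J carries a deletion, but intact alleles from hybrid founders can survive backcrossing. Only offspring of two verified homozygotes are exempt.
2. Prefer tail PCR that distinguishes both alleles, because it also gives zygosity.
3. If using reads, take exons 2 and 9 from a full-length Nnt transcript. Check that the second falls within the deletion, since numbering varies.
4. Count raw pairs with exact 31-base matches to each exon, scoring each pair once. Whole-gene counts mislead because the deleted allele still makes RNA.
5. Mark animals with good support for both exons as carriers. Plentiful exon 2 without exon 9 indicates homozygous deletion.
6. Test every zero, because shallow sequencing can hide a carrier. Multiply the exon 2 count by half the exon 9 to exon 2 ratio of comparable carriers. Unless the result is well above five, use PCR.
7. Give genotype its own field, so users can match controls on it. A carrier is not pure C57BL/6J, and the deletion does not prove purity.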